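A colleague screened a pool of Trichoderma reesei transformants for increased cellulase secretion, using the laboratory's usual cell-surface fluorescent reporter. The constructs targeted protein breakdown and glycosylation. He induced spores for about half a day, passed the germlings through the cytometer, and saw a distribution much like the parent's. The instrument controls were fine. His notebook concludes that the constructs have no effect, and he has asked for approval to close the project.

The conclusion is premature. Half a day of induction suits transcription-factor libraries, but his constructs affect steps that probably become bottlenecks only in heavily secreting mycelium. Useful clones could have passed through unnoticed.

He should repeat the comparison with older cultures. After 24 hours in glucose minimal medium, a tenth of each culture goes into 2% microcrystalline cellulose for 72 hours. Because the resulting hyphae would block the instrument, he should digest them to protoplasts, filter off debris, and run them gently in about 1 M sorbitol. It is natural to fear that the reporter will vanish with the wall, but a sortable signal persists.

If the pool now extends beyond the parent, he should recover its brightest cells in sorbitol-stabilized medium, expecting to lose around two-thirds. Otherwise, a longer induction deserves a try before he stops.

Support for this approach is limited, and the effect of timing has not been separated from that of inducer or cell form. Flask activity per unit of mycelial protein, against a marker-matched parent, should settle which clones are improved.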